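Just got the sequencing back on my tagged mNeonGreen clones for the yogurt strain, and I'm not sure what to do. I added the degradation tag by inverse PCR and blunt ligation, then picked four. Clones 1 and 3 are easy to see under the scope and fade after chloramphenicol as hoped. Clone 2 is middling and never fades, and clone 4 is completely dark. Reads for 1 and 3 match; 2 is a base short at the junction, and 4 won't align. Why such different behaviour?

Clones 1 and 3 are what you wanted, and the other two look like ordinary byproducts of inverse PCR and blunt ligation. Carry on with 1 and keep 3 as a backup.

Clone 2 has a frameshift. Losing one base at the junction, usually from a primer missing its end nucleotide, puts the downstream tag out of frame. The fluorescent protein is still made, but the protease no longer recognises its tail, so it doesn't fade. A stable version would normally be brighter, so the middling signal may mean that the replacement tail hurts folding or expression. Translating the read to the next stop will show what it carries.

Clone 4 most likely has a large deletion or rearrangement, or came from a misprimed product. A failed read could also explain the lack of alignment, but with no fluorescence either, I'd discard it. If you're curious, clean trace peaks suggest the wrong DNA, while messy ones suggest a failed read or mixed template.

Freeze 1 and 3 now, and sequence the whole plasmid if your reads didn't cover the promoter and full gene, since the PCR copied everything. Then measure the half-life by imaging every 10 to 15 minutes after chloramphenicol, using fresh fields to limit bleaching. Use the untagged parent as your stable control, since clone 2's odd tail makes it a poor comparison.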